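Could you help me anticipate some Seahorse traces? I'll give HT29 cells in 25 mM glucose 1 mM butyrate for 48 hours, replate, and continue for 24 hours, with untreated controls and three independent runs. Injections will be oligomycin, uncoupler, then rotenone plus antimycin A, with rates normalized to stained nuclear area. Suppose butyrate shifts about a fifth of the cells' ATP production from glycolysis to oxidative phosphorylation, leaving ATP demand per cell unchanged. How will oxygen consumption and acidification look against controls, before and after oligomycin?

With ATP demand fixed, oxidative production gains what glycolysis loses. As a rough illustration, moving from a 50:50 split to 70:30 raises ATP-linked oxygen consumption by 40% and lowers glycolytic acid output by 40%. Respiratory CO2 also acidifies the medium, softening the measured decline without normally reversing it.

Toxicity over 72 hours could mimic reduced glycolysis, but 1 mM butyrate in glucose-fed HT29 cells mainly slows growth and promotes differentiation. Replating and washing remove most dead cells, and normalization accounts for lower numbers. Extensive injury among attached cells would be needed to erase the respiratory gain, which is unlikely at this dose. Butyrate could also alter nuclear size, but the change would need to reach tens of percent to hide either effect, and it would scale both rates together.

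Before oligomycin, treated cells should therefore show higher oxygen consumption and lower acidification than controls. After oligomycin, their oxygen consumption should fall further, reaching a similar floor if proton leak is unchanged. Their acidification should rise more, approaching the control plateau provided glycolytic capacity is preserved. The uncoupled maximum is not determined by the assumed shift, while rotenone plus antimycin A should leave both groups at a low nonmitochondrial rate.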